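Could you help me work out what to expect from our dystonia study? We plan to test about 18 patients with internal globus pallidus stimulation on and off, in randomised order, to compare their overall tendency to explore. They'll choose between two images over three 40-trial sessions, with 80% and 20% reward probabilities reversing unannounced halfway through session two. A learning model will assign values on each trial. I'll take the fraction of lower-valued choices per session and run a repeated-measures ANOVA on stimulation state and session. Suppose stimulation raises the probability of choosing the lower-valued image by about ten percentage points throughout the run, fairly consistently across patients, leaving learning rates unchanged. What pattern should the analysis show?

I'll start with what averaging does to the signal. A 40-trial bin could dilute a brief effect at the reversal, so that a change lasting five trials would shrink eightfold. But the effect supposed here persists throughout the run. It amounts to about four extra lower-valued choices in every session, and averaging preserves that.

Next I wonder what the learning model does besides assigning values. Its labels are least certain at the start and just after reversal, when the two values are close, and mislabelling there could shrink the difference somewhat. With 80% and 20% rewards, though, the values should be well separated on most trials, and unchanged learning rates give little reason for labelling to differ much between conditions. I would use the values held before each trial's feedback.

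Finally, I consider the noise from counting choices. At a baseline near 20%, 120 trials per condition give a paired difference with sampling error of roughly five percentage points per patient. Across 18 patients, allowing for some real variation and correlated choices, I get a standard error of roughly two points, well below ten.

I therefore expect a clear main effect of stimulation, with the on condition about ten points higher, perhaps slightly less, in all three sessions. There may also be a session effect, plausibly a rise in session two as the reversal unsettles choices. The two lines should be roughly parallel, with no appreciable stimulation-by-session interaction. Your analysis suits the overall tendency you want to measure.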